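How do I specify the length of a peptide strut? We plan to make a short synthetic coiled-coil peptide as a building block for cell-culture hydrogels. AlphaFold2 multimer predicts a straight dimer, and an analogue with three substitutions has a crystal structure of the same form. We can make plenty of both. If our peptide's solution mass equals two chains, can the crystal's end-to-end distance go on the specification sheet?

Get that number from small-angle X-ray scattering on the peptide you will actually use. Two straight helices and two hairpins have identical masses, and a few substitutions can alter an assembly.

The cautionary case is the human TEX12 helical core, where mutant crystals and AlphaFold2 multimer both overstate the wild-type dimer's solution length, by a factor of up to two. That result doesn't automatically carry over to synthetic peptides, but similar behaviour would leave your struts well short of specification.

Compare peptide and analogue by size exclusion with multi-angle light scattering at roughly 1 and 10 mg/ml. A different chain count at either load disqualifies the analogue as a template, while a match still requires the shape measurement.

Collect the X-ray data directly off a size-exclusion column, loading over 5 mg/ml and selecting a single-species peak. Convert the curve into a distance distribution and note its maximum dimension. Then graph ln(qI) versus q², with I the intensity and q the scattering vector magnitude. The linear slope equals −Rc²/2, where Rc is the cross-sectional radius. As rules of thumb, 8–9 Å indicates two helices and 10–14 Å indicates four.

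Keep the straight model if length, thickness and the whole curve agree with it. Otherwise, redesign around the measured dimensions.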